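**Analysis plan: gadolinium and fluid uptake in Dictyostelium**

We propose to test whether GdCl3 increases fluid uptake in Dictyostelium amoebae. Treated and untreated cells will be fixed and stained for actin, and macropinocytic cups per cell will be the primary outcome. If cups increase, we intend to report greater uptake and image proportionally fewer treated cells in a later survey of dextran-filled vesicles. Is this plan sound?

Reporting extra cups as extra uptake could credit the drug with fluid that never entered the cells, and could leave the survey short of vesicles. In any organism, cup abundance depends on lifetime as well as formation rate. In intact Hydra, GdCl3 can increase cups without detectably increasing pHrodo-labeled vesicles, for reasons still unknown. That mismatch is only a risk in Dictyostelium, so we will test for it and amend the plan as follows.

The primary outcome will be internalized cargo, with cups secondary. After letting the drug act, we will pulse both groups with pH-insensitive dextran, alongside pHrodo in another color. We will score cups, vesicles and total internalized signal after washing and again after a short chase, in independent cultures. If a gain appears only with the insensitive dye or the chase, we will first try changing the survey's tracer or timing.

Both survey groups will initially be sized as the vesicle target divided by vesicles per control cell. We will enlarge the treated group if its yield is lower, and claim more uptake or shrink it only if cargo rises repeatably.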